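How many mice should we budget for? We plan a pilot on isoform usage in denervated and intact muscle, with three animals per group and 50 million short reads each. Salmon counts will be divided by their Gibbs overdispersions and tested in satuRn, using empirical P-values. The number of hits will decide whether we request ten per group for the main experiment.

Best answer: Your budget rests on a hit count, and that count depends on how well the test suits its input and sample size. When the match is poor, a weakness of the analysis is easily mistaken for a shortage of biological signal.

You have two possible mismatches. With three to five replicates, satuRn tends to find little, so the pilot could persuade you to buy animals you don't need. Division can also put more false discoveries near the top of its list, possibly because unequal divisors distort the within-gene shares that it models. Extra mice aren't a known cure for that.

Divided counts help edgeR, limma and DEXSeq, and do little for DRIMSeq, but satuRn should get raw estimates. Analyse the pilot with diffSplice in edgeR 4.6 or later: divide, filter, normalise, fit with glmQLFit, then test. Expect considerably more power, with false discoveries controlled. Experience differs between labs, so confirm that the t-test P-value histogram is flat apart from a peak near zero, and base your animal request on that analysis.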